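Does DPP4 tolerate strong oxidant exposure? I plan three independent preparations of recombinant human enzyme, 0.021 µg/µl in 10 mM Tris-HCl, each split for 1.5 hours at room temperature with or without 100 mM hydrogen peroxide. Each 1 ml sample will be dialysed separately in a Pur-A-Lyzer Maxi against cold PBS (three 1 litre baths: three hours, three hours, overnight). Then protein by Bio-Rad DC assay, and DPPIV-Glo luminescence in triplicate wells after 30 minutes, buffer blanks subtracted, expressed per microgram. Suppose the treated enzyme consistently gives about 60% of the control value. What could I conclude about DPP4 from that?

The obvious reading is that peroxide exposure leaves DPP4 with about 40% less activity per microgram. Each preparation has its own control, so losses from standing at room temperature and overnight dialysis are shared, and protein normalisation, using the DC assay's low-concentration format, allows for differences in recovery.

That reading would fail if enough peroxide survived dialysis to inhibit DPP4 or the luciferase reaction in the well. However, each bath offers a thousandfold dilution, so three fully equilibrated baths would take 100 mM to roughly 100 µM, then 100 nM, then 0.1 nM. Peroxide is only 34 Da and crosses the membrane readily. Even if each cold three-hour bath removed just 90%, and the overnight bath 99.9%, only about 1 µM would remain before further dilution into the assay. Peroxide reacts slowly with most protein side chains, and that trace could not plausibly remove 40% of the signal in 30 minutes or appreciably shift the protein reading. Carryover does not explain the result.

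The straightforward interpretation therefore holds. Treatment with 100 mM hydrogen peroxide for 1.5 hours causes a partial loss of DPP4 specific activity that persists after the oxidant is removed, most likely through oxidation of residues such as methionine. The measurement does not identify those residues, or distinguish a fully inactivated fraction from a general weakening of all the molecules. The dose is also far above physiological levels, so it describes resistance to a harsh chemical challenge. Under that challenge, recombinant DPP4 is damaged but fairly tolerant, retaining about 60% of its activity.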